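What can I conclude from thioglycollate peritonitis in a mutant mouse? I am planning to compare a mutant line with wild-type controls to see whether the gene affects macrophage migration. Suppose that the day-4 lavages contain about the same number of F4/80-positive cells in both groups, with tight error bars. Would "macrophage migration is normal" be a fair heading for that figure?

No, that figure would show only normal accumulation. The counterexample is the heme oxygenase-1 heterozygote on C57BL/6J, whose day-4 numbers resemble wild type even though its macrophages cross transwell membranes less readily. How often other mutations hide this way remains open, so don't assume yours is exempt.

Begin by splitting each genotype on day 4. Half get 1.25 µg lipopolysaccharide (LPS) in 250 µL intraperitoneally, and half get PBS. Collect the lavage after four hours and count F4/80-positive cells. Wild-type numbers drop substantially, whereas those heterozygotes show no clear drop, probably, though not certainly, because their cells leave slowly. Test your mutant's drop against the wild-type drop itself, since two separate p-values won't tell you whether they differ.

Then, even if the drops match, check movement directly in cells that never saw LPS. Seed 100,000 live, adherence-purified macrophages over 5 µm pores in serum-free medium with 0.5% BSA, with or without 10 ng/mL MCP-1 underneath. Count the lower face after 18 hours, and write your heading once you have both results.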